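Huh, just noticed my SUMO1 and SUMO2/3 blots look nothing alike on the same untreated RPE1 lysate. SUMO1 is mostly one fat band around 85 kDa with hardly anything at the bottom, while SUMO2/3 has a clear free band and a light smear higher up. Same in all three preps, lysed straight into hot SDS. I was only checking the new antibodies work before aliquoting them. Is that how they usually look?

Yes, that's how they usually look, and it suggests both antibodies are working. The fat SUMO1 band is almost certainly SUMOylated RanGAP1, which runs at about 80 to 90 kDa. It's abundant and protected from SUMO proteases in its complex with RanBP2 and Ubc9, so it holds much of the cell's SUMO1, and very little is left free.

Unstressed cells keep a much larger pool of unconjugated SUMO2/3, which gives your free band at roughly 15 to 18 kDa. The light smear is the basal level of conjugates. Hot SDS inactivates the proteases quickly, so with three matching preps there's no reason to suspect your lysis.

Go ahead and aliquot them as the datasheets direct, typically 10 to 20 µL per tube, and keep these blots with the lot numbers for comparison with the next batch. If you ever want a positive control, put a dish at 43 °C for 30 minutes and lyse it immediately. Free SUMO2/3 should drop while the high molecular weight smear gets much stronger.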